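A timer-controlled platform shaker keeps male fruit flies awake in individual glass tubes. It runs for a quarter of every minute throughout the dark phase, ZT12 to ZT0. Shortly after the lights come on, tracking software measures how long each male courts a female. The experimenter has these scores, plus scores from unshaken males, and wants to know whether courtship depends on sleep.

Each score reflects window length W, end time and total agitation. The first two determine whether a deficit appears: expect little after ZT12-ZT0, a reduction after ZT16-ZT4, and severe impairment after 16 hours. Support for this pattern is narrow, so pilot it on your platform.

Agitation equals W × f, where f is the fraction of time spent shaking. Extending the night therefore adds mechanical stress too. Holding agitation constant requires f₂ = f₁ × W₁/W₂, so 16 hours at one quarter matches eight hours at one half. End both at ZT4. Weaker courtship after 16 hours then points to prolonged sleep loss.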